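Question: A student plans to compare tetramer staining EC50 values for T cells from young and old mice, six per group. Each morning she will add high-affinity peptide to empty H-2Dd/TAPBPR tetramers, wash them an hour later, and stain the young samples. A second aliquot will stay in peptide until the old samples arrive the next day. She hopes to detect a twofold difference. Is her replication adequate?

Model answer: The two groups receive reagents that have had different times to complete a displacement. Where a bound protector weakens the incoming ligand's hold, replacement can take many hours. Stopping early leaves the protector on the product, beyond the reach of washing, and repeating the procedure simply repeats the bias.

The young cells will meet tetramers still carrying TAPBPR, while the old cells get more completely loaded ones. She could conclude that ageing improves binding when the cells are identical, and extra mice would only strengthen her confidence.

Even high-affinity peptide loads slowly onto chaperoned H-2Dd. At one hour, TAPBPR withstands exhaustive washing and the EC50 is about 2.5-fold higher. The exact penalty may vary with peptide, but it is comparable to the effect she seeks. She should make one batch for both groups, using a tenfold molar excess of peptide overnight at 4 °C, then block and wash it. Before estimating variance or staining any samples, she should verify by SDS-PAGE, alongside a no-peptide control, that the 45–50 kDa TAPBPR band is absent.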